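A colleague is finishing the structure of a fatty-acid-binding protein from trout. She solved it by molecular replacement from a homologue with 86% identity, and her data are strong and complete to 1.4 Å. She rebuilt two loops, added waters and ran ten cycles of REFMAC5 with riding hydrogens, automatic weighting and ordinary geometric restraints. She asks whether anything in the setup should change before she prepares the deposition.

The 1.4 Å resolution settles this. At worse than 3 Å, riding hydrogens in REFMAC5 usually add about half a percentage point to R free, so one omits them and supports the sparse data with a homologue-restrained run followed by a separate jelly-body run. Her data are far outside that range. They locate the non-hydrogen atoms well without a homologue's help, and riding hydrogens are standard here because they improve the description of contacts and scattering. She should keep her settings, check the difference map and MolProbity report, and deposit.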